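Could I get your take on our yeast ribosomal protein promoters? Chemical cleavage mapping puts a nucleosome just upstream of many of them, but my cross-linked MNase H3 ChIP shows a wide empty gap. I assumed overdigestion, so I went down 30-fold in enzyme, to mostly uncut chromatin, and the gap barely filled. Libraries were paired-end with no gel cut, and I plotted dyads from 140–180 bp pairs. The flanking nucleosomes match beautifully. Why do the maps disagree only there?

I'd suspect your 140–180 bp filter first. These promoters may carry fragile nucleosomes, which chemical mapping detects but even light digestion cuts below that window. Widening it won't help, because intact nucleosomes swamp the short fragments.

1. Plot H3 fragments under 140 bp separately at each dose, normalized to their own total. Look for a light-digest peak in the gap that fades with heavier digestion. That supports a fragile particle, though it could be partly unwrapped, a hexasome or a remodeling intermediate.
2. If only input shows protection, suspect Rap1, Hmo1 and their partners, or a masked H3 epitope. Try H4 or H2B ChIP.
3. If neither shows protection despite ample short reads, the chemical call may reflect a rarely occupied site or background cleavage of exposed DNA. Compare raw cleavage with the flanks and a control lacking the engineered cysteine.

If it remains ambiguous, histone ChIP-exo avoids MNase altogether. Harvest quickly, because stress lets nucleosomes move into these promoters.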